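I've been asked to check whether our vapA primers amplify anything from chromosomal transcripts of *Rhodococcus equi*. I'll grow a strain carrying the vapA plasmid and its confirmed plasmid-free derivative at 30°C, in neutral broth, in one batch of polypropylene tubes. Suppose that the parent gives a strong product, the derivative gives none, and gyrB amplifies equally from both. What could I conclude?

I'd be relying on one batch of a consumable, and batches have unlisted properties whose effects can pass for ordinary biology. That applies to this very gene. Some plastic lots raise vapA mRNA about seventyfold at 30°C, which is why low-expression references belong in glass and plastic must be tested against it. My parent strain might well be induced.

To mislead me, though, that would have to affect something I'm claiming, and I'm claiming nothing about resting expression. My answer comes from the derivative, which has no vapA to switch on. The parent only shows that the primers work, whatever made its transcript abundant, and gyrB shows that the derivative's cDNA is usable.

I could conclude that the primers give no detectable chromosomal product under these conditions. I'll use the polypropylene tubes as planned, with the usual no-template and no-reverse-transcriptase controls.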